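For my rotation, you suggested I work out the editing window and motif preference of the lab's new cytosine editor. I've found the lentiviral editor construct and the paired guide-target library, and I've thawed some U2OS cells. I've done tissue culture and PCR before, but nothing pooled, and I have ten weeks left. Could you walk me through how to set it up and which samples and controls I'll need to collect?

I'd integrate the library first, then add the editor and sequence the targets. Check that the constructs have different selection markers, and get lentiviral approval.

- In weeks 1 and 2, test for mycoplasma, run kill curves, sequence the plasmid library, and make and titre virus.
- In weeks 3 and 4, transduce two independent replicates at about 30% infection and select. Maintain 1,000 cells per construct, so 5,000 constructs means starting with about 17 million cells each.
- In weeks 5 to 7, add editor, select, and harvest on days 7, 10, 14 and 17, freezing spare pellets. Editing can fall from about three weeks, possibly because cells with little editor outgrow the rest.
- Late in week 7, extract DNA and amplify about 10 micrograms per million cells of coverage, split across PCRs. That leaves three weeks for sequencing and analysis.

Collect library-only cells at day 0 and each harvest for background, and run a known editor such as BE4max alongside. If your editor titres poorly, transfect it and harvest after three to five days.

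Read both guide and target, discarding mismatched pairs because lentivirus recombines. Timing may differ in U2OS, so check that editing is stable and replicates agree across days 10 to 17, then pool those reads within each replicate. Plot C-to-T editing by protospacer position for the window, then compare flanking bases within it for the motif. Use day 7 if later editing saturates, since that hides preferences.

Book sequencing now, and test the editor with one reliable guide while the library cells grow.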